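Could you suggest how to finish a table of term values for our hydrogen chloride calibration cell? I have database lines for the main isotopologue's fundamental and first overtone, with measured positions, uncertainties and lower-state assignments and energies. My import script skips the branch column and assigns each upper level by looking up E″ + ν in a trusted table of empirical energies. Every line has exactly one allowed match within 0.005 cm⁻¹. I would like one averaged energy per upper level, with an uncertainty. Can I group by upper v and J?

Yes, group them as you propose. Grouping goes wrong when upper J is inherited from an incorrect P/Q/R letter, which sends a line with a perfectly good position into another level's average. Your script never reads that letter. Each upper level was identified from its energy, uniquely, with a tolerance far below the rotational spacing of roughly 20 cm⁻¹ or more. Pairing the lines with a parent list to repair their labels would add nothing.

1. Calculate T = E″ + ν for every line. Use the same units and the same energy zero for both bands.

2. Give each value an uncertainty σ by adding the position and lower-energy uncertainties in quadrature. If the database supplies uncertainty codes, convert them to numbers and record your convention.

3. Group the values by upper v and J. Most groups will contain a P line and an R line, while J′ = 0 is reached only by P(1).

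4. Take the weighted mean of each group, Σ(wT)/Σw, with w = 1/σ². For independent errors, its standard uncertainty is 1/√(Σw). Add any shared calibration uncertainty afterwards, because averaging does not reduce it.

5. Subtract the group mean from each value and compare the differences with the stated uncertainties. Where two lines disagree appreciably, consult their sources for blending, pressure shifts or calibration offsets. Record the reason for any exclusion.

6. Tabulate v, J, the mean energy, its uncertainty and the number of contributing lines. Mark the levels that rest on one line, since these have no internal check of their precision.

In the caption, name the database release and the energy table used for the assignments, so that someone else can reproduce the work.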